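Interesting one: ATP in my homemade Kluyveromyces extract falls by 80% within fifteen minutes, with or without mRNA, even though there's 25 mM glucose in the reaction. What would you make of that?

I'd suspect the glucose itself is draining your ATP. Glycolysis spends two ATP per glucose before earning any back, and if the lower half of the pathway is slow, 25 mM glucose is an enormous sink for a millimolar or so of ATP. That happens easily in an extract, especially after gel filtration or dialysis removes its small molecules. The identical loss without mRNA just says your reporter isn't the main consumer.

There are three explanations worth separating:

- Most likely, glucose is phosphorylated but glycolysis stalls further down, perhaps at glyceraldehyde-3-phosphate dehydrogenase, which needs both NAD and phosphate. If you desalted, remake some extract without that step. You can try 0.5 mM NAD and 10 mM potassium phosphate, with glucose lowered to 5 to 10 mM, but these may not replace what was lost, and added NAD can lower protein yield in undesalted extract. Recheck magnesium, since phosphate binds it.
- Background ATPases and phosphatases may simply outrun regeneration. Membrane fragments contribute, so add a second 30,000 g spin and stay well clear of the pellet and lipid layer.
- Glycolysis may start but fail to recycle NADH. This is plausible in aerobically grown Kluyveromyces, which relies more on respiration than S. cerevisiae does. A few millimolar acetaldehyde is a useful test, because it lets alcohol dehydrogenase regenerate NAD.

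I'd run six tubes without mRNA: your current mix, no glucose, glucose with NAD and phosphate, that same mix with acetaldehyde, no glucose with 20 mM fructose-1,6-bisphosphate, and no glucose with 25 mM creatine phosphate and 0.2 mg/mL creatine kinase. Sample at 0, 5, 15 and 30 minutes. Quench immediately in acid, then neutralise and dilute, or ATP will keep turning over while samples wait. Check the reactions' final pH too, since sugar metabolism can acidify them.

If ATP lasts longer without glucose, you've found the sink. If it falls just as fast, background hydrolysis dominates and the glucose is doing little to replace it.

If you mainly want protein, creatine phosphate and kinase are the default in desalted extract. Omit glucose entirely, as hexokinase would drain that system too. Before giving up on glycolysis, though, try undesalted extract with fructose-1,6-bisphosphate, which bypasses both ATP-consuming steps. That pairing can beat creatine phosphate in Pichia but may not in Kluyveromyces, so compare protein yields with magnesium tuned for each fuel. Glucose is worth optimising chiefly when cost at scale matters.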